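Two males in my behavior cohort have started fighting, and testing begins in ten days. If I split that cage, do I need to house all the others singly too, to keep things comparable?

No, split only that cage. Isolating everyone could shift activity and anxiety across the whole cohort, and males can rarely be regrouped afterward.

If there are wounds or persistent fighting, remove the aggressor today, usually the unmarked one, and leave any compatible cagemates together. Check rumps, tails and genitals, and have the vet see any injuries. Give separated mice nesting material and their usual handling. Ten days is reasonable settling time.

Record the housing change, and decide now to analyze with and without those mice, excluding any still sore or lame. I'd only consider housing everyone singly if so many cages split that housing became confounded with group.

At cage changes, carry over some clean, dry nest material rather than soiled bedding, which helps limit further fights.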